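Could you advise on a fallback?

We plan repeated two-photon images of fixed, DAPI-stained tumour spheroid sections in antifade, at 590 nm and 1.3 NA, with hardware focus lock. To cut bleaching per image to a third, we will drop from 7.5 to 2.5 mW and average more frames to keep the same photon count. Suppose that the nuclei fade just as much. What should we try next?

Thanks for asking. Focus drift would be most people's suspect, but your lock takes care of that.

Your expected saving rests on a figure from other subjects, and those figures predict their behaviour rather than yours. Helix-predicting software offers a comparison, since good scores across many proteins can conceal poor results in one family.

You have borrowed cubic bleaching from other dyes, which overstates the reward for turning down the laser. Going lower still could just waste hours.

For fixed DAPI in your conditions, the bleaching exponent is above 1 but no higher than 2, and the signal exponent is about 1.7. The evidence is slim and the mechanism unknown. A third of the power should slow fading 3–9 times, but needs about 6.5 times more frames, largely cancelling the benefit.

Measure initial fading and signal per frame on fresh fields at 2.5, 5 and 7.5 mW. If their ratio barely changes, use the fastest setting, and reduce bleaching by collecting only the photons your measurement needs.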